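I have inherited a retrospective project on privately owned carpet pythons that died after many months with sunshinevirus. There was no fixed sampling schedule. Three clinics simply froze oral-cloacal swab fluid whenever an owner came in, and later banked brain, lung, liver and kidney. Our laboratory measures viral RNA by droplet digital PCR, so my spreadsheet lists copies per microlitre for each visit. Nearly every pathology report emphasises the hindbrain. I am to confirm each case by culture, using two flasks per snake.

The reports pull me towards brain, but they describe injury, and my flasks need infectious virus. After months of infection, even badly affected brain is unlikely to provide it, and the same goes for lung with inclusions. These snakes keep shedding, however, and each clinic visit was another chance to catch a high load.

Irregular visits and a digital readout don't alter that reasoning. I'll sort by copy number within each snake, allowing for dilution, and thaw the top swab even if it long predates death. I know of no count that guarantees growth. After vortexing and clarification, it goes through a 0.45 µm filter onto viper heart cells, with antibacterial and antifungal cover. Flask two gets liver and kidney, homogenised together and clarified.

I'll passage weekly, look for syncytia and confirm by PCR on the supernatant, carrying uninfected snakes' samples as controls. Storage may have differed between clinics, so a double failure means trying another strong swab. Any swab isolate will show infectious shedding, leaving open what was in the hindbrain.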